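A number that depends partly on how fast a system runs will single out slow systems, whatever you intended it to detect. My favourite example comes from yeast. Mutants that add little volume before committing to division are suspected of lacking an inhibitor. Yet many wait just as long as normal cells born the same size, and simply grow more slowly. Keep them in mind as we turn to your plan.

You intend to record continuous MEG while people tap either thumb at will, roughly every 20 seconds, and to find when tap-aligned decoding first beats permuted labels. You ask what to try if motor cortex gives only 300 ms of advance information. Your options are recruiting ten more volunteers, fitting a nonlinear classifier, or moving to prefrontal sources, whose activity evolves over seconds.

The last option changes the speed of what you measure, so it could improve your number for the wrong reason. Decoding onset is your volume gain, and relaxation time, how long activity remembers its state, stands in for growth rate. You might get an earlier onset and mistake a sluggish region for the origin of the choice.

Epochs aligned to a self-timed action can show a long rise in accuracy even when the signal predicts nothing, and the lead then reflects that memory. This comes from models, so prefrontal prediction may still be real. But unlike the yeast worker, you have no visible interval to time instead, and must test forecasting itself.

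For both regions, cut past-only windows at regular times without regard to taps. Label them left, right or nothing at several horizons, keep the natural proportions, and see whether they lower held-out log loss, separately for choice and timing. If you show aligned curves, replace the permutation baseline with simulations of each region's dynamics, in which an independent random gate releases taps at your observed rate.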